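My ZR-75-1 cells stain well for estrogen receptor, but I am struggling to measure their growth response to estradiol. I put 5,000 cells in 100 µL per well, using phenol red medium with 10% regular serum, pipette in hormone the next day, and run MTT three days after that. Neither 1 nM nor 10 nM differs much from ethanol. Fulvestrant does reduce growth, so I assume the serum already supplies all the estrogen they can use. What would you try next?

Fulvestrant inhibition does not establish saturation, and your serum provides only about 7 pM estradiol. I would first suspect substances that the cells release into the medium, which can support growth while dampening the hormone's effect. Your higher dose left them in place, as daily spiking would.

Drop to 1,000 cells per well. The next morning, mix 5 µL of 1 µM estradiol into 5 mL of warm, fresh medium, and prepare an ethanol match. Empty the wells completely, a few at a time, and gently refill with 100 µL. Most importantly, empty and refill every well again each day until readout.

This advice rests on one laboratory's work with few lines, so try both your densities with and without exchanges, reading on days two and three. Divide each blank-subtracted treated value by its own blank-subtracted vehicle value, and back up the result with counts. Slower control growth is expected, but look for patches stripped by the pipette. Optimize fulvestrant assays separately, because sparse, frequently refed cultures show weaker inhibition.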